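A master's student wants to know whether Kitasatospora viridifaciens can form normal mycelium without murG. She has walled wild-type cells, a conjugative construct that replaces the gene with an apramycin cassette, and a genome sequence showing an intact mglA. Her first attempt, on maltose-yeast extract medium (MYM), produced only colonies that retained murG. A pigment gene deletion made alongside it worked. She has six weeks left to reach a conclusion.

**Question 1. Has she shown that murG is essential?**

No. The pigment deletion shows that her procedure works, but establishing a mutant and maintaining it can require different conditions. MglA can replace MurG, yet murG deletions can be unrecoverable on MYM even though they grow and sporulate there once established.

**Question 2. How should she recover the mutant?**

She should select on high-sucrose L-phase medium (LPMA), although its tendency to induce wall-deficient cells makes it seem a poor choice.

1. Combine 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Autoclave, then add 25 mM magnesium chloride and 5% horse serum.
2. Conjugate on LPMA at 30°C. After about 20 hours, overlay with apramycin (50 µg/mL) and nalidixic acid. If mating is poor, mate on standard agar and transfer to LPMA for selection.
3. Allow about a week, keeping plates for two. Run routine agar and the pigment control in parallel.
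4. Keep all restreaking and screening for apramycin-resistant, backbone-sensitive colonies on LPMA. This is crucial because the gene is lost at the second crossover.
5. Exclude remaining intact copies by sensitive PCR, since the cells carry multiple chromosomes.
6. Transfer confirmed mutants promptly to MYM, before prolonged osmotic stress selects variants that proliferate without walls.

**Question 3. How should she assess the mutants, and what can she claim?**

She should check for hyphae and compare independent mutants with the parent after about seven days on MYM. She should also test low doses of penicillin and ampicillin, with tetracycline as a control, because normal appearance can hide sensitivity to wall-targeting drugs.

Normal growth would show that established strains can do without murG, but would not explain why LPMA helps. Induction of mglA, osmotic protection, other ingredients and suppressors all remain possible. The evidence is qualitative and limited to this gene and species, and the timings are starting points.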